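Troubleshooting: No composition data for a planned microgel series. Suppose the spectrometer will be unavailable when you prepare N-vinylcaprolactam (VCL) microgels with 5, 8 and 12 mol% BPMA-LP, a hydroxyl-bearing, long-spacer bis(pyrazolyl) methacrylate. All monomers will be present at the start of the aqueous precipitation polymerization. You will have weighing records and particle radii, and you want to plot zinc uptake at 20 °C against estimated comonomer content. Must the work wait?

There is no need to wait, because feed is a good estimate of composition for this series.

The mismatch worth remembering belongs to pyrazole methacrylamides whose rings sit on a short spacer. In aqueous batch VCL polymerization, they make up as much as about twice their intended share, and the worst preparations at 15 mol% contain no VCL at all. A plot against feed would then put the points in the wrong places.

Your comonomer has a long spacer and a methacrylate group. BPMA-LP is incorporated into these VCL microgels in line with its feed between 5 and 15 mol%, which covers all three preparations. Its particles do tend to clump on heating, but your uptake measurements involve no heating.

Convert each weighed monomer mass to moles, using 139.2 g/mol for VCL. Divide the moles of BPMA-LP by the combined moles of BPMA-LP and VCL, and multiply by 100. Describe the axis as comonomer content estimated from feed, run the zinc measurements as scheduled, and plot them at 5, 8 and 12 mol%.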